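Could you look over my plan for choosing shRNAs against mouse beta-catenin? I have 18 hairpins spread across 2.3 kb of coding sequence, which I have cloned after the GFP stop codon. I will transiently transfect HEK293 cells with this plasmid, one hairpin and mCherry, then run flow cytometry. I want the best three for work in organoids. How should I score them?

Rebuild the reporter first. An insert of 2.3 kb can make good hairpins look mediocre, and sites far from GFP tend to suffer most, so sharing a plasmid does not ensure a fair ranking.

Divide the sequence into native fragments of about 400–650 bp. Leave a few dozen bases around each site, and let neighbouring fragments share a site where possible. Clone each separately, in the sense orientation, directly after the GFP stop codon in your backbone. Test every hairpin against its own fragment with mCherry, giving each fragment empty-vector and non-targeting controls.

At 48 hours, multiply percent positive by geometric mean fluorescence to obtain green (G) and red (R) indices. Percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where G₀ and R₀ come from that fragment's empty-vector control. Favour values above about 75% with R/R₀ near one.

Evidence for this size range is limited, so plot knockdown against distance from GFP and retest weak distant sites closer in. Confirm your three choices on native beta-catenin mRNA.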